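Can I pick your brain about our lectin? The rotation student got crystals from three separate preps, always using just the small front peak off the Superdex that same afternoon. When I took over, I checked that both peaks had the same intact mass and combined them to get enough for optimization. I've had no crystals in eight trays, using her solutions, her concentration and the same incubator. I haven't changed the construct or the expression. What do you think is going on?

I think combining the peaks is what did it. The front peak is probably a higher oligomer of the lectin, and that's the form that crystallizes. Denaturing intact mass only shows that the chains are identical, so it can't distinguish assemblies. Pooling made her species a minority in a mixture that may also poison crystal growth. Timing is the other suspect, since she always set up that afternoon and the oligomer may dissociate on standing, even in the fridge.

On your next prep, repeat her procedure exactly, with a narrow cut of the front peak set up the same day. Alongside it, set drops of the back peak and a mixture at the same concentration, then repeat the front peak three days later. That separates pooling from ageing. Reinject some aged front peak to see whether it converts, and run a nonreducing gel to check for a disulfide link. If even fresh front peak fails, compare your trace and buffers with hers, particularly any sugar or metal ions.

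To get enough for optimization, try ageing some protein before the Superdex, since a small front peak can grow substantially if the forms equilibrate slowly. Your lectin may not do this, so hold a third of the prep at several mg/mL at 4 °C and run a little daily for at least three days. Separate when the ratio levels off, or sooner if aggregates appear, and set trays that afternoon.

You can also scale up, use smaller drops and microseed from her crystals if any survive. Flash-freeze spare front peak immediately in small aliquots and test one. Don't throw out your pooled stock, either. Concentrating it, ageing it likewise and rerunning the Superdex may give you usable front peak without another prep.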